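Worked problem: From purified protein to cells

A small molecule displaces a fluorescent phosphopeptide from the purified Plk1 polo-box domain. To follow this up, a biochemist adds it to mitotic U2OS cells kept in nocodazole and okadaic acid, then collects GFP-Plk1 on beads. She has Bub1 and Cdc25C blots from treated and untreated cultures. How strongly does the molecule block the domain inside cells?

These blots cannot settle the question. Bub1, and probably Cdc25C, dock after phosphorylation by Cdk1. Because Plk1 helps activate Cdk1, inhibition probably erodes their docking sites, and neither additive guarantees protection. A third to over half of the signal can vanish without competition. If recovery is halved indirectly, a true 50% block looks like 75%.

The better reporter is PBIP1/CENP-U, whose docking site Plk1 creates.

1. Resolve its slow-migrating, phosphorylated form, subtract background, and divide by precipitated bait to obtain R.
2. Calculate F = R(compound)/R(vehicle). Apparent inhibition is 1 − F.
3. Repeat with a Plk1 mutant verified in vitro to bind phosphopeptide while resisting the molecule. Any loss from fully resistant bait is indirect or off-target.
4. Quantify shifted and unshifted PBIP1 separately in the inputs, since resistant bait may maintain priming that wild-type cells lose. Reduce dose or exposure if the shifted form fades.

Support for this approach is narrow, and findings differ among laboratories. Before relying on it, establish that F falls with your wild-type bait but remains near 1 with the mutant.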